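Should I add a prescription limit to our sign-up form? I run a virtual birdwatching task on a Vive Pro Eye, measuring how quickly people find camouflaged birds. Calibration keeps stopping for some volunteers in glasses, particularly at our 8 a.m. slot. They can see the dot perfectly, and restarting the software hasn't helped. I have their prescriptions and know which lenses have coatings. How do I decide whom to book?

Screening by prescription or coating is the common response, but it turns away people whose trouble comes from how the headset went on. Their frames can shove the rubber flaps at the bottom onto the headset lenses, blocking the tracker's infrared lights. They may see the dot anyway, and restarting won't move the rubber.

Try this before changing your form.

1. Switch on early to warm the headset, since your first slot is prone to fog. Check that the glasses and headset lenses remain clear when worn.
2. Most importantly, turn the flaps down, away from the lenses, as you slide the headset over the glasses. Recheck them whenever it is reseated.
3. Calibrate with glasses on. If that fails, take the headset off, look for displaced flaps or mist, and start again.
4. If it still fails, ask whether they have their own contacts.

This generally works, though it comes from practical experience and won't rescue everyone, so keep a tally. Expect noisier, less accurate gaze with glasses, and include wearers when piloting the regions around your birds.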